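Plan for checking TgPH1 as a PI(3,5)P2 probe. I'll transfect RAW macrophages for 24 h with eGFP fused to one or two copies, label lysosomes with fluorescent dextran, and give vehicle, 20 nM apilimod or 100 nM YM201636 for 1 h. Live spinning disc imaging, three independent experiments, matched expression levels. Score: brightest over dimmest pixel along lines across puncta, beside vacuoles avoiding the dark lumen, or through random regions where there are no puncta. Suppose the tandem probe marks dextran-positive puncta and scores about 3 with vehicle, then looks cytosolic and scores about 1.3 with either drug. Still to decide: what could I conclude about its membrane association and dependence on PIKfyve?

Let's first ask what an unbound probe would score. The brightest pixel divided by the dimmest always exceeds 1, because noise and uneven cytoplasm supply extremes. A value around 1.3 is therefore reasonable for diffuse fluorescence and needn't mean residual binding.

Could the same unevenness, or eGFP itself, produce the 3? We would need threefold local contrast that coincides with dextran and disappears with both drugs. Free eGFP is largely diffuse, and its weak dimerisation gives it no lysosomal targeting. Nor would eGFP trapped inside lysosomes fit well, since acid quenches it. Dark vacuoles could inflate the ratio, but we avoid their lumens, and that error would raise the drug scores, shrinking the difference we see.

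Could swelling merely spread bound probe over more membrane? That might dim it, but substantial retained binding should outline the enlarged vacuoles. Instead we see cytosolic fluorescence, including beside them. Choosing puncta in one condition and random regions in another affects the exact ratio, but here it follows a visible loss of puncta at matched expression.

We can conclude that tandem TgPH1 associates with dextran-positive late endosomes or lysosomes and that this association depends on PIKfyve activity, with two chemically distinct inhibitors making an off-target explanation unlikely. We should report a fall from about 3 to 1.3 as loss of detectable enrichment, without converting it into a fraction bound. This supports its use as a PI(3,5)P2 probe in these cells, although it doesn't alone prove lipid specificity, since PIKfyve inhibition also lowers PI5P.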